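A test undercounts whenever its signal needs something beyond the thing being tested. My reading on ampicillin makes this concrete. To be counted, a surviving bacterium must also grow on rich agar, and many from fast-growing cultures can't, possibly because of wall damage. They do recover in their original liquid medium. So an empty readout may only mean that the additional hurdle wasn't cleared.

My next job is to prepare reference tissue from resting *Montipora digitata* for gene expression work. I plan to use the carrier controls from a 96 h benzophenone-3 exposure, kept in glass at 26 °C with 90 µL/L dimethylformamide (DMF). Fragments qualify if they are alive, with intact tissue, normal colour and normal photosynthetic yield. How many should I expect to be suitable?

My definition of resting has a hurdle too. A disturbed fragment must also bleach or deteriorate before I notice, just as the survivor must make a colony. I expect nearly all to qualify, and I could still be freezing stressed animals as my baseline.

The bacteria can't tell me which sign I'm missing. That is a fact about this coral: DMF can make it eject its digestive filaments below the customary 100 µL/L, though my four criteria show nothing at 1,500 µL/L. The mechanism is unknown and the onset uncertain, but at my dose perhaps half could respond.

I'll take my reference from plain seawater, and dose the exposure from a saturated seawater stock, stirred for 48 h and settled for an hour. If I must keep DMF, I'll aim for 6 µL/L or less, which isn't proven safe, and score ejection in both controls under the stereomicroscope.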